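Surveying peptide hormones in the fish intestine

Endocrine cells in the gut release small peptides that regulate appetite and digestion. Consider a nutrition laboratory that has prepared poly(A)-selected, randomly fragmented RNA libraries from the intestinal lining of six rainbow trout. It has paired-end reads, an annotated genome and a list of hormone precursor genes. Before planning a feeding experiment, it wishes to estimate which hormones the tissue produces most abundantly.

Read depth can differ greatly between parts of the same gene. In some short peptide genes, a long 3′ untranslated region (UTR) is deeply covered while the coding sequence (CDS) receives few reads. Whole-transcript TPM blends the two, even after its adjustment for length, and may give a high rank to a hormone with little coding RNA. The ranking should therefore rest on the CDS.

Begin with splice-aware alignment to the genome, and use the alignments to review each precursor's annotated CDS. Restrict counting to the coding bases between the start and stop codons. Distribute reads with several matches fractionally, and report indistinguishable paralogues together, a frequent need in trout.

Next, calculate two quantities for each fish:

Depth = bases aligned within the CDS ÷ CDS length

CDS-based TPM = 1,000,000 × depth ÷ sum of depths for all coding genes

Overlapping mates contribute once. Bases are counted because many fragments only partly overlap a short CDS, and giving each full credit would inflate it. Quantifying against isolated CDSs is also unreliable when they are near the fragment length. Rank the hormones by their mean across fish.

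For diagnosis, tabulate whole-transcript TPM and the ratio of 3′ UTR depth to CDS depth. The ratio has no accepted threshold and is judged against similarly sized transcripts in the same library. High ratios throughout point to degradation combined with poly(A) selection. A lone high ratio points to a gene-specific effect or to faulty annotation or mapping.

Finally, examine coverage along each leading or sharply reranked gene, confirming that the mature hormone region is represented. When UTR reads cause the rankings to conflict, the CDS result takes precedence.

The procedure is unsuitable for 3′-tag libraries, which target UTRs by design. It rests on sparse evidence and does not measure translation, processing or stability, so important conclusions should be checked by peptide mass spectrometry.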